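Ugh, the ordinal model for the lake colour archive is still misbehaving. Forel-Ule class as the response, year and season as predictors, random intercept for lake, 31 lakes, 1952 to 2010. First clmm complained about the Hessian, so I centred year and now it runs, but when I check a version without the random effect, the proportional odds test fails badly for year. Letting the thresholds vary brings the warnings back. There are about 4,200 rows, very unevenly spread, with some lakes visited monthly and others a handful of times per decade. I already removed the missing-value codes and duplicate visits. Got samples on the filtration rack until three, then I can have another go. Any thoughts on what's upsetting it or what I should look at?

I suspect sparse colour classes. Letting thresholds vary with year estimates a slope for every cut point, which breaks down when an extreme class has only a few readings from one lake or decade. At three, tabulate class by year and by lake.

If classes 12-21 (the Ule set) appear consistently only later, early crews may have carried just the Forel set (1-11), which could explain both symptoms and mimic browning. If that ceiling lifts across brown lakes together with no change in Secchi depth, where recorded, fit only the years after it lifts.

Then merge rare classes with their neighbours until each has roughly 50 readings across several lakes, and divide centred year by ten to improve the scaling.

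The failed test may also be misleading. Without the lake effect it treats repeat visits as independent, and changes in which lakes were sampled can look like non-proportional odds. Instead, fit binary glmer models at three or four cut points, keeping the lake intercept, and plot the year slopes with their intervals. If they are similar, keep the ordinary clmm.

If they differ, the lakes may be changing at different rates. Plot the well-sampled ones and try (1 + decade | lake), where decade is your rescaled year. A simultaneous step across lakes would suggest a method change.

If the slopes still differ enough to alter your conclusion, use clmm2 with nominal = ~ decade on the merged classes, removing decade from the main formula. Should that also fail, report the binary models. Whichever you keep, refit without the monthly lakes to see whether they drive the trend.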